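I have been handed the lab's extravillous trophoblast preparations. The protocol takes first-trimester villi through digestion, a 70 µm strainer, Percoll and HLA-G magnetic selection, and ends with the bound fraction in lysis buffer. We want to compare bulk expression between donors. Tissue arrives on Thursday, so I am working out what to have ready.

I need to book the microscope. Villi are covered in syncytiotrophoblast, and its weakly HLA-G-positive fragments can reach the eluate. With many nuclei apiece, they could supply enough RNA to make a difference in digestion look like a difference between donors. Flow gating might hide them.

I will keep the eluate cold, stain a drop with Hoechst, and count and measure several hundred objects. Large bodies with several nuclei in one cytoplasm have to go. I will spread the suspension thinly, pipette them out and save them for comparison. If there are too many, I can try a 20 µm mesh, although it is unvalidated and I must check for lost cells. Little is established about fragment abundance, so every donor gets a count.

My target on recounting is no fragments in 600 objects. Only then will I reserve cells for HLA-G and hCGβ staining, wash the rest and lyse them. I should see strong HLA-G and MMP2, with CGB transcripts far below those in the saved fragments.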